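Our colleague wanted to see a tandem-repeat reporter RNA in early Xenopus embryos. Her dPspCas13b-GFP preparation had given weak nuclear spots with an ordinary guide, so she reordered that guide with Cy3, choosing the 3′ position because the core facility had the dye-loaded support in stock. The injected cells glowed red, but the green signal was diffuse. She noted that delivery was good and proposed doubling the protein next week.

The guide should be remade first. Its 3′ end is the direct repeat that PspCas13b has to recognize, and Cy3 in that position can wipe out labeling. The red glow proves only delivery, and extra protein would probably add background. She should use an ordinary support and couple Cy3 last, placing it on the 5′ spacer end with the repeat untouched. A dye there can even beat the plain guide. Since this rests on limited zebrafish work, she should inject the new guide alongside her original and a non-targeting control.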